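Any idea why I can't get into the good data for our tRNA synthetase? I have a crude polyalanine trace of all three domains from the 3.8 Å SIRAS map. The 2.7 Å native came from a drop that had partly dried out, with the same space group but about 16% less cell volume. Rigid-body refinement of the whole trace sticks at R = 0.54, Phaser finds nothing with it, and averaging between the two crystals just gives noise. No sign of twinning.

Your three domains have probably moved relative to one another. Losing 16% of the cell volume forces substantial repacking, and synthetases are hinged molecules. That would explain all three failures, since each presumably treated the molecule as one rigid object. A crude polyalanine trace is also a weak search model even in the right conformation.

If you have other data sets, first try averaging the SIRAS map with one whose cell is close, even at 4 Å, since a single operator starting near identity is more likely to hold. An edge difference of 1 to 2% can suffice, whereas your isomorphous SIRAS native will add little. Judge candidates by I/σ and Rpim, as Rmerge rises with multiplicity, and keep the averaged map if connectivity improves.

Place the domains separately, using density as the search model. Cut each one out of the averaged or solvent-flattened SIRAS map, for instance with phenix.cut_out_density, since the density retains scattering that your trace lacks. Search the 2.7 Å data in Phaser with the largest or best-ordered domain, allowing 1.5 to 2 Å of model error, then fix it and look for the next. Relax the packing test, as the lattice is now tight. Predicted or homologous domains, with uncertain loops trimmed, are well worth running alongside. Trust translation Z-scores above about 8, a rising LLG and domain ends that can still connect. A top hit near 6 is worth testing if it adjoins a confidently placed domain.

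As a quick parallel test, put each domain at its old fractional centre and refine three rigid bodies, starting at 8 to 10 Å and stepping to 4 Å. R may stay near 0.5 even when this works, so judge by whether density returns for an omitted helix.

Once two domains are placed, repeat the averaging with the 2.7 Å crystal, using a mask and operator for each, starting from the original SIRAS phases and extending gradually to 2.7 Å. Correlations should rise above 0.5, and the third domain may appear unless drying has disordered it. The large cell difference now helps you, because the two crystals provide nearly independent information. Autobuild into that map.

If nothing places, recheck the symmetry, because dehydration can change screw axes or leave pseudosymmetry. Let Phaser try every space group in the point group, and inspect the native Patterson for a large off-origin peak. The fallback is to dehydrate derivative crystals deliberately, stepping up the reservoir precipitant until the cell matches, and phase the small form directly.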